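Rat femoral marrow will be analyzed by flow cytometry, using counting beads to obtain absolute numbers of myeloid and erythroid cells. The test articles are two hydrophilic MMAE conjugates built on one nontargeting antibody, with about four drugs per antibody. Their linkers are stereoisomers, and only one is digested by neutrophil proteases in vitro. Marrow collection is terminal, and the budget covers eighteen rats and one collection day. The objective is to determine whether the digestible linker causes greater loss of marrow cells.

The collection will take place on day 29, after four weekly doses. This choice matters more than the precision of the cytometer. Injury in the first week appears to reflect mainly hydrophobicity, while injury associated with cleavage seems to build over time. Harvesting soon after one dose could therefore show no difference even if cleavage matters.

1. Matching will be verified for loading and hydrophobicity. To compare nonspecific binding, fluorescently labeled conjugates will be held in plasma at 37 °C for 96 hours, and high-molecular-weight species will be quantified by size-exclusion chromatography.

2. Six rats each will be randomized to vehicle, the cleavable conjugate or the resistant conjugate. Intravenous injections will fall on days 1, 8, 15 and 22, with conjugates given at 10 mg/kg.

3. Blood neutrophils and reticulocytes will be measured before injection on days 8 and 22 and again on day 29. Plasma samples will confirm comparable antibody exposure. Free MMAE will be assayed if feasible, and a higher level with the cleavable linker will be treated as an expected result of cleavage.

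4. At necropsy, one femur will be flushed for cytometry. The other femur and the sternum will be graded for myeloid and erythroid cellularity.

5. The primary analysis will estimate the ratio between conjugate groups in cells per femur for each lineage, with confidence intervals. Similar early blood counts followed by greater late depletion with the cleavable linker, confirmed in sections, will support cumulative injury from cleavage.

6. Unchanged counts on day 8 will lead to continued dosing without escalation. A wide early gap will trigger a review of binding and clearance. Severe depletion with both conjugates will call for a lower dose.

Evidence for this schedule is sparse, and the fewest doses needed is unknown, so the serial blood counts will serve as a check on timing. The results will not identify the protease or where it acts, and they may not extend to other payloads or to target-mediated toxicity.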